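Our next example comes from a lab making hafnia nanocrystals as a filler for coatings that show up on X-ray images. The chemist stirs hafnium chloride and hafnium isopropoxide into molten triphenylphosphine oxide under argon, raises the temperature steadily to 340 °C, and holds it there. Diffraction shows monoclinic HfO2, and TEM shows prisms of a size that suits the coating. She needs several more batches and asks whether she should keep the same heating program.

She should keep it. You may remember that heating history can decide the phase of hafnia. That happens in trioctylphosphine oxide, where a gradual ramp gives monoclinic rods, while dropping the solids into solvent at 340–390 °C gives tetragonal dots. The likely explanation is that hot addition bypasses nucleation at lower temperatures.

Now look at which solvent is in her flask. It is triphenylphosphine oxide. In that solvent the product is monoclinic prisms either way, and hot addition makes essentially no difference to their size or shape. Her diffraction pattern shows the normal product, and tipping powder into a much hotter flask would add a hazard for no gain.

So she combines the reagents under argon as before, vents the flask into the hood, and uses the same ramp and hold. She cools and washes the product in her usual way. Then she compares each batch with the first by diffraction and TEM, and sends the matching material on to be made into coatings.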